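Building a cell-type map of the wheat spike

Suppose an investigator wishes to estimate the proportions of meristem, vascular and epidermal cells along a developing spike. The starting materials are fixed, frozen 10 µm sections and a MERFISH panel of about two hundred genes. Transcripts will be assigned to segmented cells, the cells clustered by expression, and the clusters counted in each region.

Reliable proportions depend first on which slides are imaged. Autofluorescence hides transcripts, so cells in bright regions may be filtered out or misclassified. Selecting for transparency, as in animal work, is no remedy: wheat can stay visible and still perform well, probably because clearing spares its walls.

Background is therefore observed directly. A 10× DAPI-channel image is taken before and after a 3–8 hour photobleach in 70% ethanol, under equal illumination. Hybridization and embedding follow. Clearing consists of one day with proteinase K at 47 °C and one to four days without it at 37 °C, whatever the tissue's appearance. A third inspection on the run day determines whether three further hours of bleaching are needed. After successful DAPI and PolyT staining, slides with lowered background and well-defined nuclei are imaged.

Support for these exact times is limited, and acceptable brightness must be learned from one's own runs. Before clustering, confirm that blank barcodes are rare, counts agree with matching bulk RNA-seq, and known markers occupy their expected tissues. Then divide each cluster's count by the region's total.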